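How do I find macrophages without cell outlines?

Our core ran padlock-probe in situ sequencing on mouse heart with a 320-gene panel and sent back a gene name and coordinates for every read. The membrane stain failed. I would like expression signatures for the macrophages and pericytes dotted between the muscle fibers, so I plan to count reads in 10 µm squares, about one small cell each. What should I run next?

Best answer: Run independent component analysis (ICA), but start nearer 40 µm. Cell-sized squares can hold so few reads that components describe lone genes. ICA separates mixed signals, so larger squares can still reveal scattered macrophages.

Try 10, 20, 30, 40, 60 and 90 µm, normalizing with sctransform and fitting about 100 components each time. In every component, count genes whose loadings lie at least three standard deviations from its mean loading. Pick a width comfortably above where one-gene components multiply, yet fine enough for your anatomy.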